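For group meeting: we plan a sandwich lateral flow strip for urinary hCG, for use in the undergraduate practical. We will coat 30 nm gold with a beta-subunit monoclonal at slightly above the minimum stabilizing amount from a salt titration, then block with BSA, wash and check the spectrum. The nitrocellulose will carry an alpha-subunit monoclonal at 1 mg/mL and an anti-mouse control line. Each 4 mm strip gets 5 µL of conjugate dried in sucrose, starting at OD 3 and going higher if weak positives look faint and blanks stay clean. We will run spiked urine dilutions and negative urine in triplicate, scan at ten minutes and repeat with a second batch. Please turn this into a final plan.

Our antibody arrangement suits intact hCG, since the gold binds the beta subunit and the membrane captures the alpha. LH, FSH and TSH share that alpha subunit, but they should give no line unless the beta antibody also recognizes them, and at ordinary urinary levels they are unlikely to occupy much of a line striped at 1 mg/mL. The two monoclonals could obstruct each other, although that seems improbable on different subunits, and our first spiked strips would reveal it.

What about a hook effect? A large excess of hormone could saturate both antibodies separately and weaken the test line. That would matter with unknown pregnancy samples, as would competition from the beta core fragment, but we choose the spike concentrations and are already running a dilution series. The anti-mouse line binds the conjugate with or without hormone, so it will distinguish a negative from a strip that failed to run.

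The likelier trouble is gold that aggregates or releases poorly. Coating just above the stabilizing amount and blocking with BSA should protect it, and a broadened or red-shifted spectrum would warn us before we made strips. Sucrose should help it redissolve. Five microlitres at OD 3 is a modest load, so weak positives may well look faint, but we already have a rule for raising it while watching the blanks. Scanning at ten minutes keeps development comparable, and the second batch will show whether we can reproduce the result for a class.

None of these risks calls for extra work, so we go ahead as written. We prepare and check the conjugate, stripe both lines, dry 5 µL per strip at OD 3, and run spiked and negative urine in triplicate. We raise the OD only if weak positives are faint and blanks stay clean, then confirm that loading with the second batch.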